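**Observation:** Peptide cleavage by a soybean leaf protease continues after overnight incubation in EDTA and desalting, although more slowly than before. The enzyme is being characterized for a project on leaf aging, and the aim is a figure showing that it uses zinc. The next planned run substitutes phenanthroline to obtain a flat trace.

**What to do:** Judge chelators by how well activity returns, since a flat trace may be unattainable. Collagenase T's peptidase domain stays partly active after overnight EDTA, then rises a few-fold with zinc plus calcium. After phenanthroline, those metals fail both singly and together.

Evidence across labs is inconsistent, so check the soybean enzyme directly. Run both chelators separately at 10 mM overnight at 4 °C, and desalt. Assay with 10 µM ZnCl₂, 10 mM CaCl₂, both and neither. Adopt whichever chelator allows recovery nearest to mock-treated enzyme supplied with both metals.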